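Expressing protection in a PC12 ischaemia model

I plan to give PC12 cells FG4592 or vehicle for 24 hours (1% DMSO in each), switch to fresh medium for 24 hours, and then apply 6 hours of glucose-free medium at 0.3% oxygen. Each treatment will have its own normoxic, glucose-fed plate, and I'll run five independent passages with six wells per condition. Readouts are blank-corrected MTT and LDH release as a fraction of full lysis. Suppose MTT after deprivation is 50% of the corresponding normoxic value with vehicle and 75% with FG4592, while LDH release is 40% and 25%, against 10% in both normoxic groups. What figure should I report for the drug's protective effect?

Let's start with what the cells meet besides deprivation. DMSO at 1% can stress PC12 cells and scavenge radicals, but both groups receive it and then spend 24 hours without it. To explain the protection, it would have to act very differently in the two groups. With normoxic LDH release at 10% in both, we have no sign of that. The medium changes, which can dislodge these loosely attached cells, are shared too.

Next we have FG4592 itself. Stabilizing HIF can alter proliferation, MTT reduction and cellular LDH content, so raw signals could mislead us. However, we divide MTT by each treatment's own normoxic value and LDH by full lysis, which should come from the same treatment group. Those ratios remove baseline differences. A metabolic advantage specific to deprivation could still flatter MTT, but it would not readily explain less enzyme leaking through membranes as well.

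Now we can do the arithmetic. MTT loss falls from 50% to 25%, so half the loss is prevented. LDH release above baseline falls from 30 to 15 percentage points, which is also half. The assays needn't agree on absolute injury, because metabolic impairment can precede membrane rupture.

We should report that FG4592 pretreatment reduced deprivation-induced injury by about 50% in both assays at this endpoint. Alongside that, we give the absolute changes, 25 percentage points more MTT signal retained and 15 points less LDH released, with confidence intervals calculated across the five passages.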